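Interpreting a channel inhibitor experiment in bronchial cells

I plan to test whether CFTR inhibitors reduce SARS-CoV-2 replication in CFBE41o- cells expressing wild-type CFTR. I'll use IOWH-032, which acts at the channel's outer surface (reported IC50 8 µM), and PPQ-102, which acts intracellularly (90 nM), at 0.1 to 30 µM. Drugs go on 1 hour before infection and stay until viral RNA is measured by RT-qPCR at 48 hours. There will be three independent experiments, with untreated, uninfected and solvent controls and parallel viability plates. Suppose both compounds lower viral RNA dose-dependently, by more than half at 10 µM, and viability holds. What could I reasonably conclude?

I start with where those IC50 values come from. Such figures are generally measured over minutes, in simple buffer, on cells with abundant CFTR activated through cAMP. Using them here assumes open channels and similar free drug concentrations. These bronchial cells do express functional CFTR, but its unstimulated activity may be low, and any serum will bind some drug over the 48 hours.

That matters most for PPQ-102. At 10 µM, IOWH-032 is near its reported IC50, whereas PPQ-102 is about 110 times above its own. If PPQ-102 needs micromolar doses to reduce viral RNA, either its effective potency has dropped greatly or another target is involved. Two different compounds acting on opposite sides of the channel favour a shared mechanism, but I would look closely at the 0.1 to 1 µM responses.

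I also consider whether damaged cells could simply be making less virus. With preserved viability at matching doses and times, and with solvent controls, I think toxicity is unlikely to explain a reduction of more than half.

I would conclude that both inhibitors reduce SARS-CoV-2 RNA accumulation in these cells at concentrations without detectable toxicity. That supports antiviral activity and is consistent with a role for CFTR, without proving one or identifying the affected stage of infection. To attribute it to the channel, I would measure CFTR inhibition in the same medium and test whether the antiviral effect disappears in CFTR-knockout cells.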